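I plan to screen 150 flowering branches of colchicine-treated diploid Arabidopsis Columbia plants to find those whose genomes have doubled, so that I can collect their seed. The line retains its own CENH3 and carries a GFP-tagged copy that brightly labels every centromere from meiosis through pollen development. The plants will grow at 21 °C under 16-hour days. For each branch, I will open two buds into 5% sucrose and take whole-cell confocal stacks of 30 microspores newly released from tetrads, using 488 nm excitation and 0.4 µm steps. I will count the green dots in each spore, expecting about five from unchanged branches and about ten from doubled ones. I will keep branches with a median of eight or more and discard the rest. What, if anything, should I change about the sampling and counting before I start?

Could the dots misreport chromosome number? Newly released microspores have one nucleus and precede the pollen mitoses, so I expect one dot per chromosome. Native CENH3 competes with the tagged copy, but labelling is stated to be bright at this stage. Even if the transgene segregates, I would simply count labelled spores.

Could I miss dots? Neighbouring centromeres may merge, particularly when there are ten, but whole-cell stacks at 0.4 µm should separate most. A cutoff of eight tolerates two lost dots, and the median resists occasional aneuploid spores or specks of autofluorescence.

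Am I measuring the tissue that makes the seed? Colchicine can double one meristem layer and leave another unchanged, but pollen and eggs both normally descend from the L2 layer. Microspores are therefore a better guide than leaves or stomata.

Do two buds represent the whole branch? Here I am less sure. Doubling can occupy only a sector, and the flowers I harvest will not be those I dissected. More spores from the same buds would not resolve that, and a pooled median could hide one doubled and one unchanged bud. Recording them separately costs nothing.

Could a high count mean something else? A twice-doubled branch would pass, but about twenty dots should be conspicuous. Unreduced spores from a diploid could also show ten, but they would be unlikely to dominate both buds long after treatment.

I would keep the stage, imaging, 30 spores and cutoff, taking 15 spores from each bud and keeping a separate median for each. I would retain a branch if either reaches eight, marking disagreements as possibly mixed, and confirm ploidy in the offspring I intend to use. I am confident the counts will separate near five and ten, and fairly confident that most branches with two doubled buds will give tetraploid seed.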